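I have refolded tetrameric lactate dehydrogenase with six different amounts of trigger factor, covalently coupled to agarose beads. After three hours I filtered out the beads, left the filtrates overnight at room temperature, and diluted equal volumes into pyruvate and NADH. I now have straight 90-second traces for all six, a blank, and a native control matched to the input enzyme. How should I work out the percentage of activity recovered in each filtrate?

Use the initial rates you already have. Early slopes undercount refolding when a reversibly binding chaperone travels into the assay and keeps recapturing folded subunits, which delays their assembly. Your chaperone left with the beads, and the released subunits then had all night to assemble. There is no trigger factor in the cuvette to hold them apart, and your straight traces agree with that.

1. Fit a line to the same early interval of each trace, leaving out any mixing disturbance.
2. Express each slope as a positive rate of NADH consumption, and subtract the blank rate.
3. Divide each corrected rate by the corrected native rate, and multiply by 100.
4. Confirm on one filtrate that doubling the volume assayed doubles the corrected rate.
5. Plot recovery against the amount of immobilized chaperone, using independent refolding reactions to estimate the error.

Label the result as activity recovered in the filtrate, since any protein that stayed on the beads was never assayed. You do not need longer recordings.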